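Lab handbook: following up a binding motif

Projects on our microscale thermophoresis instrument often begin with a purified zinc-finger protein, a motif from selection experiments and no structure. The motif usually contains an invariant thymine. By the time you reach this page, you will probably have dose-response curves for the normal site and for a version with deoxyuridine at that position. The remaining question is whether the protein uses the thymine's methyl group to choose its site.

Do not accept overlapping curves as a negative answer. A complex deprived of a methyl may distort and regain energy elsewhere, leaving Kd nearly unchanged. Until the following work is done, record the contact as unresolved.

1. Obtain four duplexes, with T:A, U:A, C:G and 5-methyl-C:G at the position. The cytosine pair is essential because it tests the same methyl on another base. Allow about 60 base pairs for footprinting. If the site is palindromic, alter just one half, leaving the other to confirm occupancy.

2. Titrate all four in replicate, regardless of the uracil result, because small effects can only be judged against error.

3. Compute RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], taking RT as 0.59 kcal/mol at 25 °C. A fivefold ratio is worth roughly 1 kcal/mol. A clearly larger second estimate suggests that uracil understates the contribution.

4. Label one end of one strand of the T, U and methylcytosine duplexes. Digest each with DNase I, alone and with saturating protein. Read the protein-free lanes first, since substitution itself can change cutting. Differences arising only after binding indicate an altered complex.

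5. Combine the evidence, because affinity says nothing about conformation.
   - Restored binding with methylcytosine and a normal footprint favors methyl recognition.
   - An abnormal bound uracil pattern means that its Kd cannot isolate the native contribution.
   - No effect in either pair, with specific binding and matching patterns, makes an important contact unlikely.
   - Loss of specific binding to both cytosine duplexes is inconclusive, since the swap changes other groups too.

6. Word the conclusion cautiously. Methyls also affect DNA shape, so rescue does not prove contact, and DNase I misses some rearrangements. Compensation is inferred from very limited evidence, so let these controls decide for your protein.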